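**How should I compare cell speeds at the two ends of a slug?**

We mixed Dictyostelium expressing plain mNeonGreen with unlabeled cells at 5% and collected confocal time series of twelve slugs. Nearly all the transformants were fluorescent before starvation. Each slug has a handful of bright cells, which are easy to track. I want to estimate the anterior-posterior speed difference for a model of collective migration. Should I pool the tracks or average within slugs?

**Best answer**

Treat each slug as a replicate, but first find out which cells you are tracking. At 5%, you should have many more than a handful. mNeonGreen with nothing attached to its C-terminus can become undetectable in most cells by the slug stage. The rare bright ones resemble deliberate sparse labeling, yet their speeds may be unrepresentative, and averaging cannot repair that.

Develop the transformants without unlabeled cells, beside an Achilles line with the same vector and promoter. Reports of this fading are inconsistent across labs, so your own check matters. At fixed settings, measure growing cells and both ends of about ten slugs per line. Subtract background and divide the slug median by the growth median.

If mNeonGreen retains far less, record new movies with Achilles, using 488 nm excitation and your GFP filter. It is the appropriate choice for a standalone label. Confirm widespread fluorescence before diluting again.

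Then calculate mean anterior speed minus mean posterior speed within each slug, and give your model the average difference with its confidence interval across slugs.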